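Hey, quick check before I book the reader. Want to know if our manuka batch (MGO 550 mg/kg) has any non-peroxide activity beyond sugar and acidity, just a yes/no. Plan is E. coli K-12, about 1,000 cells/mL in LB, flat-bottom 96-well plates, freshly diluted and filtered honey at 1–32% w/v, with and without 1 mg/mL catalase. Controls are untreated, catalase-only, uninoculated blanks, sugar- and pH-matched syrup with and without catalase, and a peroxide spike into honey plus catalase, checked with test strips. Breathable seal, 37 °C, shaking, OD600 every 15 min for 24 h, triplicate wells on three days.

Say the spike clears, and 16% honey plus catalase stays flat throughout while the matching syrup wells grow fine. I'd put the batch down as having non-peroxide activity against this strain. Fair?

I'll start with how much active material is in the well. At 16% w/v, honey containing 550 mg/kg supplies about 88 mg/L of methylglyoxal, or roughly 1.2 mM. That is a plausible inhibitory concentration for E. coli, especially with only about 200 cells in a 200 µL well. LB components will consume some of it, and a heavier inoculum might recover, but that affects the apparent potency rather than whether activity exists.

Could peroxide production outrun the catalase? Diluted honey makes, very roughly, a few millimoles per litre per hour at most, and manuka usually much less. Catalase at 1 mg/mL typically provides thousands of units per millilitre, an excess of several orders of magnitude. Acidity or methylglyoxal could wear the enzyme down overnight, but nearly all of it would have to fail. Your spike also tests it in the honey itself, so I don't think residual peroxide is a credible explanation.

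Next I wonder whether the small inoculum could give a flat trace simply by staying below detection. Getting from a thousand cells per millilitre to roughly ten million takes about thirteen doublings. Even at an hour each, that fits comfortably within 24 hours, and the growing syrup wells show that sugar and acidity leave enough time. A flat trace could mean killing or prolonged inhibition, but either counts as activity. Evaporation through the seal should affect the syrup similarly, and honey's colour adds an offset that the blanks cover and that is too small to hide a grown culture.

None of these risks survives the numbers and your controls, so I would book the reader and go ahead as planned. With the result you describe, I would be confident in recording non-peroxide activity against this strain under these conditions, beyond sugar and acidity. It would not prove that methylglyoxal is responsible, but your question doesn't require that.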